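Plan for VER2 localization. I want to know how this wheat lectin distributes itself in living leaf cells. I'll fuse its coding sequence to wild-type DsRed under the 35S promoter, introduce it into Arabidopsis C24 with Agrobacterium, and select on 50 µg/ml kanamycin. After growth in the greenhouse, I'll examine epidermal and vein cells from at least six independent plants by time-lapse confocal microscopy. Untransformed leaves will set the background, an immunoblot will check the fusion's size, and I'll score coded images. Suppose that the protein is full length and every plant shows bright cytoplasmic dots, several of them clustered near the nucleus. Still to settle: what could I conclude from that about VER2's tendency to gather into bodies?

Your dots will show where mature DsRed accumulates, so it helps to follow the fusion from translation to fluorescence. The 35S promoter supplies plenty of protein, and each chain carries a tag that must assemble into a tetramer. Wild-type DsRed also tends to aggregate beyond that. Every fluorescent unit therefore carries four copies of VER2. If VER2 binds itself or a multivalent glycan even weakly, those units can cross-link into clumps that the lectin alone would never form. This is a substantial risk, because bright cytoplasmic dots, including deposits near the nucleus, are a characteristic artefact of such fusions.

The next step is maturation. Wild-type DsRed takes roughly half a day to a day or more to turn red, so you preferentially see old protein. A soluble pool that turns over quickly could stay nearly invisible while long-lived aggregates become bright, exaggerating the share in bodies.

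Your checks would not expose either effect. Untransformed leaves exclude autofluorescence, but a denaturing blot takes assemblies apart and shows a full-length chain whether or not it was aggregated. Six independent plants all share the same tag, and aggregates can move with cytoplasmic streaming just as real bodies do. Even diffuse free DsRed would not settle it, since the cross-linking may need both halves of the fusion.

You could conclude that overexpressed VER2-DsRed forms bodies in Arabidopsis, but not that VER2 itself tends to do so. The tag could readily account for the whole pattern, although real bodies remain possible. I would rebuild the fusion with a monomeric tag such as mEGFP carrying A206K, try both termini, and examine weakly expressing lines beside a tag-only control. Dots that persist at low expression, and ideally appear on immunostaining of untagged VER2 in wheat, would support your interpretation.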